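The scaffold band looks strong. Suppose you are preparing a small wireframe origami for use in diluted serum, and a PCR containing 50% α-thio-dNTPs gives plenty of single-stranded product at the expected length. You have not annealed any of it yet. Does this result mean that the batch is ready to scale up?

No, it shows only that synthesis works. At 35% substitution or more, small wireframes can fold less efficiently and survive serum less well than at 20%. Make another scaffold with 20% of each dNTP replaced, which can roughly double the intact fraction at ten hours relative to unmodified scaffold. Because the best level may vary with design, compare both batches with an unmodified control, checking folding by gel and survival in serum and matched nuclease-free buffer. Scale up 20% unless the heavier batch both folds well and lasts longer.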